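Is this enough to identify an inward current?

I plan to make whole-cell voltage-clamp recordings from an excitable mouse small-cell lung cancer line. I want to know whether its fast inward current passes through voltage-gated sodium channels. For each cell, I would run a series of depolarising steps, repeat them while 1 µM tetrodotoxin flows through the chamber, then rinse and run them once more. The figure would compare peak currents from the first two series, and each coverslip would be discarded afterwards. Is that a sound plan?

Yes. A short tetrodotoxin (TTX) exposure becomes a problem when someone removes the drug, measures growth over the following days, and treats the cells as though they were still silent. In excitable mouse small-cell lung cancer cells, a day of TTX followed by washout can increase colony formation, although continuous block suppresses it.

Your second series is recorded with TTX flowing over the cell. The measurement and the block coincide, so the usual protocol answers your question.

1. Establish the whole-cell recording and let the current settle, so that early drift isn't mistaken for a drug effect.
2. Hold the cell at a negative potential, such as −90 mV, to make sodium channels available. Record your baseline voltage steps and note the series resistance.
3. Perfuse 1 µM TTX in otherwise identical bath solution. Repeat a single test pulse until the response is steady.
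4. Record the full series with the drug still flowing, using the same leak subtraction and compensation settings. Recheck series resistance, since worsening access can also shrink a fast current.
5. At each voltage, subtract the trace in TTX from the baseline trace. The difference is the TTX-sensitive current. The fraction blocked is 1 − (peak in TTX ÷ baseline peak).
6. Rinse and record again. Recovery helps you distinguish reversible block from a deteriorating recording.
7. Repeat on fresh coverslips, including some switched to vehicle alone to check for changes caused by time or perfusion.

If some inward current remains, it needs separate identification, because calcium channels and TTX-resistant sodium channels can still conduct at this concentration.

Go ahead as planned. If the fast current disappears in TTX and holds steady in vehicle, report it as a TTX-sensitive voltage-gated sodium current.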